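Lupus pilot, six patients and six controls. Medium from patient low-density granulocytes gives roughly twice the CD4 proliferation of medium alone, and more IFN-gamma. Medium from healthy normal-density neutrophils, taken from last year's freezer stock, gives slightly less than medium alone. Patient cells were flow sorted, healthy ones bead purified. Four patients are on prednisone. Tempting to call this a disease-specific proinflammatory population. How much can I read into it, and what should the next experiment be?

You can say that these patient preparations release something that boosts CD4 responses, but not yet that it is disease specific or peculiar to low-density granulocytes (LDGs). Your groups differ in several ways besides lupus:

- Cell type is confounded with disease, so normal-density neutrophils from the same patients might do the same thing.
- Conditioning may have differed, so check last year's times and densities. Even healthy neutrophil medium can boost proliferation when collected within a day, then turn suppressive by two to three days as arginase depletes arginine, at least in low-arginine medium with dialyzed serum.
- Flow sorting can activate or damage granulocytes, and the healthy cells were spared it.
- A year in the freezer could have cost the healthy medium its activity, and it may contain a different serum lot.
- Prednisone alters neutrophil numbers, maturity and density. Check whether your two untreated patients show the effect, though that will only be a hint.

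Next, I would collect LDGs and normal-density neutrophils from each patient, alongside normal-density cells from matched healthy donors and healthy LDGs where yields allow. Process everything within a couple of hours of the draw and sort it identically. Use the pilot's paired variability to size the study where you can, with eight to ten per group as a starting point. Include patients off steroids, and record dose and disease activity.

Condition at one density and duration, such as 1 million cells per mL overnight, with one serum lot and a cell-free control. Record purity and final viability, since stray monocytes or dying cells could supply the activity. Spin twice and store single-use aliquots at minus 80 for similar periods.

Test coded samples at 10, 25 and 50 percent on two or three healthy T cell donors with submaximal CD3/CD28. Read dye dilution, live counts and intracellular IFN-gamma, since more secreted cytokine may just reflect more cells.

Fresh healthy medium may stimulate too, so use it as your benchmark. If only LDGs exceed it, you have a subset effect, whereas both patient fractions exceeding it points to disease or treatment. Claiming lupus specificity also needs another inflammatory disease group.

Before using more patient blood, split one healthy donation between sorting and beads, collecting medium at 24 and 72 hours. If sorting alone reproduces the boost, fix the isolation first. If both early media match your patient result, lupus may not be needed to explain it.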